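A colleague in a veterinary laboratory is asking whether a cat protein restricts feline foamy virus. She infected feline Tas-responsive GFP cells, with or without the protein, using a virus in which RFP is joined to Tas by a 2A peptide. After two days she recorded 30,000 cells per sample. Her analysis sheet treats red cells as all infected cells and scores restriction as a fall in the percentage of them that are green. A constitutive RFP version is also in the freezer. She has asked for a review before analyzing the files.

The planned score could miss even strong restriction. With this virus, a cell is red only if it already makes Tas, so most red cells should be green in both samples. Cells with silent or defective genomes drop out of the denominator, and they may be the majority. Even in permissive cells, a sensible starting assumption is that only about a tenth of constitutively marked cells show Tas activity by day two. That figure has a narrow basis and may differ for the feline virus, so she must measure it.

1. Use the existing files to compare titers of active infection. With linked RFP, this is where inhibition appears. These titers may undercount infected cells roughly tenfold.

2. Use the constitutive version to ask how often infection leads to Tas activity. This is the most important change. In a low-multiplicity pilot, measure the red fraction f and the green share of red cells p in each condition.

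3. Record N = k/(f × p) cells for k double positives. The relative standard error of p is about sqrt((1 − p)/k), so 400 gives about 5%. If f = 0.02, she needs 200,000 cells at p = 0.1 and two million at p = 0.01.

4. Report RFP titer and p together. With constitutive RFP, an inhibitor of the internal promoter may lower titer modestly while cutting p sharply.

5. Verify the indicator by expressing linked RFP and Tas constitutively from an unrelated vector. Most red cells should become green, though Tas levels may exceed those in infection.

6. Separate expression from integration by counting drug-resistant colonies from a single-cycle vector with a constitutive resistance gene, including an integrase inhibitor control.

7. Exclude secondary spread by confirming that adding that inhibitor at 24 hours leaves the 48-hour result unchanged.

Red-only cells could reflect latency, defective genomes or effects of the cassette. Calling them latent would require showing reactivation.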